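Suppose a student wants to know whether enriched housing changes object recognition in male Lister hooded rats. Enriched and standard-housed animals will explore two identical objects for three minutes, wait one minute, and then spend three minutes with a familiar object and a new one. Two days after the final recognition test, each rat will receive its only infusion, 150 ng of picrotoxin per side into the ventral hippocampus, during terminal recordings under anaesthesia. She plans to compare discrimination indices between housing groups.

**Question 1. When does ventral picrotoxin make a recognition score hard to interpret?**

It does so when the rat performs the task under the drug. In males of this strain, 100–150 ng per side reduces sample exploration and can produce wet dog shakes in most animals and occasional seizures, without any aversive procedure. Signs arise within 5–30 minutes. Poor preference during that time may be a by-product of these effects or a failure of recognition itself. Experience differs across laboratories, so anyone testing drugged rats should first check the dose against saline, scoring signs, sampling and movement.

**Question 2. Does that difficulty affect the housing comparison?**

It does not. The only infusion comes two days after the last behavioural measurement. Whether picrotoxin acts on preference through seizures, sampling or recognition, it cannot alter exploration that has already been recorded. A behavioural dose pilot would add nothing to this comparison, and a rat's response during the terminal recording is no reason to discard its earlier score. Nor does she need a dorsal inactivation group, since she is asking whether housing changes performance and makes no claim about which region is responsible.

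**Question 3. How should she run and analyse the test?**

She should follow ordinary practice. First, she counterbalances which object is new and which side it occupies, and cleans the objects between rats. Second, she fixes her definition of exploration and any minimum in advance, such as 5 seconds in each phase. Third, she has the sessions scored by someone unaware of housing. Fourth, she calculates (novel − familiar)/(novel + familiar) from each rat's exploration times, where zero means no preference. Finally, she compares the groups, allowing for any shared cages, and presents sample exploration and time at each object alongside the index. She should go ahead with the housing comparison as planned.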